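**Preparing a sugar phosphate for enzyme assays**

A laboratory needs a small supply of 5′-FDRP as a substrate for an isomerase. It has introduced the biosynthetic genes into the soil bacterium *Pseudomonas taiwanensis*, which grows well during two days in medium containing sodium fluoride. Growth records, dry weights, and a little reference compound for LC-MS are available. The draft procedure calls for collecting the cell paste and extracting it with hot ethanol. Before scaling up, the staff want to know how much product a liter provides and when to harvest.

Assay the spent medium before deciding which fraction to keep. In the related *P. putida*, prolonged fluoride feeding leaves 5′-FDRP mainly in the liquid, so harvesting cell paste would discard most of it. Neither charge nor good growth guarantees retention. Charge is a barrier only where the bilayer is sound, and turbidity can conceal a fluoride-damaged subpopulation. The evidence does not extend to other species, so a pilot culture should settle the matter.

1. Calibrate in product-free spent medium, covering the submicromolar range. Analyze clarified medium before fluoride addition and after roughly 2, 24, and 48 hours.
2. At the same times, collect the cells and their wash. Determine recovery in each fraction with a known spike, added to pellets before extraction.
3. Convert each reading to an amount per liter of culture, using concentration × fraction volume ÷ recovery ÷ liters sampled.
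4. Add the medium, wash, and pellet amounts to obtain the yield. Divide the medium amount by this total to obtain the extracellular share. Where the pellet falls below the quantification limit, substitute the limit and state the share as "at least" that value. Divide the total by dry weight if strains are to be compared.
5. Locate the precursor 5′-FDA independently, because it need not accompany the product.
6. Assess membranes at about 24 hours with propidium iodide, normalized to cell density. Include producing and nonproducing cells with NaF, equimolar NaCl, and no added salt. Staining elevated only by NaF separates a fluoride effect from salt stress or pathway burden.
7. Compare the product's distribution with that of a cytoplasmic marker. Agreement suggests lysis, whereas a large excess of product outside is compatible with export, leakage, or breakdown within cells.

Harvest when the total levels off, or at the best time sampled, and purify from the fraction that holds the most. This decision does not require knowing the exit route.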